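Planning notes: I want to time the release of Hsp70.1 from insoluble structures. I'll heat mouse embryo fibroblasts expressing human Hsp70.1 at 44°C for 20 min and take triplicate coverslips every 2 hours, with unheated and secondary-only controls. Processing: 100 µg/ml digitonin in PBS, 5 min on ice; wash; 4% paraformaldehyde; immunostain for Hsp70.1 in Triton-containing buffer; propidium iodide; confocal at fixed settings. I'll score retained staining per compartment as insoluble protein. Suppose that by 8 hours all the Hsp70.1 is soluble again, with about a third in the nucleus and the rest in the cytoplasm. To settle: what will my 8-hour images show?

I'll follow a soluble Hsp70.1 molecule through the processing at 8 hours. If it is in the cytoplasm, digitonin opens the cholesterol-rich plasma membrane around it, and it diffuses away during the five minutes and the wash. A little may linger, but most is gone before the fixative arrives, as intended.

If it is in the nucleus, its experience is different. The nuclear envelope contains little cholesterol and largely survives brief, cold digitonin treatment, which is why this treatment is used for nuclear import assays. At about 70 kDa, and often bound to partners, the molecule is too large to pass through nuclear pores appreciably in a few minutes. Active export has stalled because the cell is cold and has lost its transport factors and energy supply. So it stays inside, fully soluble, until paraformaldehyde fixes it there. Triton then opens the nucleus and lets the antibody find it.

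Could 100 µg/ml digitonin breach the envelope anyway? It is above the usual import-assay dose, so some nuclei may leak, but it would have to open most of them to rescue the readout, which I think unlikely in five minutes on ice. The secondary-only control won't reveal the problem because the staining is real. Unheated cells may also miss it if their Hsp70.1 is mostly cytoplasmic.

I therefore expect the 8-hour images to show clearly stained nuclei, probably with diffuse nucleoplasmic signal and no nucleolar enrichment, surrounded by nearly blank cytoplasm. Up to roughly a third of the original signal will remain and be wrongly scored as insoluble, making nuclear release look delayed or incomplete. To time release, I'd extract with about 0.5% Triton X-100 before fixation, confirm that a large soluble nuclear marker washes out, and fix parallel coverslips without extraction to show total Hsp70.1.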